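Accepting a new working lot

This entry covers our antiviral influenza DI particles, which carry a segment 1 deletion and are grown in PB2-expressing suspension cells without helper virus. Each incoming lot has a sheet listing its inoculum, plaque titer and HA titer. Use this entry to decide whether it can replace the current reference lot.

1. Flag inocula far below 0.01 PFU per cell. Cellular PB2 makes the DI segment dispensable, so particles lacking it probably multiply when co-infection is rare, leaving both titers normal.
2. Divide junction-specific RT-qPCR copies by the mean for segments 5 and 8, using replicates. A ratio below the reference lot's suggests loss.
3. Compare both lots in non-complementing cells challenged at multiplicity 0.01, reading plaques on non-complementing cells. Heavy challenges conceal weak lots.
4. Accept only lots with comparable suppression, because the inoculum guideline rests on thin evidence and titers can overstate potency.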